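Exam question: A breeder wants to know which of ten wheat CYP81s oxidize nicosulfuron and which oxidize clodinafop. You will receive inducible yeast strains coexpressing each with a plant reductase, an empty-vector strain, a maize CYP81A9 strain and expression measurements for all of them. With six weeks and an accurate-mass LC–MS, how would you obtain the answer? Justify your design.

Model answer: The task requires sorting enzymes into active and inactive on two unlike substrates. Any observed turnover belongs jointly to the enzyme, the substrate and the test conditions. A blank therefore counts against the enzyme only when those conditions are known to reveal that reaction.

These two herbicides happen to fail in opposite formats, which could not be deduced in advance. Intact yeast can miss nicosulfuron hydroxylation, probably owing to poor entry. Microsomes can miss clodinafop oxidation, perhaps because incubations are shorter. One uniform screen could deprive the breeder of useful genes for either herbicide.

I would begin with microsomes, incubating 250 µg protein, 200 µM herbicide and 1 mM NADPH in 100 µL at 28 °C for 20 to 120 minutes. Product must exceed empty-vector and no-NADPH backgrounds. CYP81A9 acting on nicosulfuron would validate the nicosulfuron assay only. Lacking an established clodinafop control, I would take every clodinafop negative, however strong its expression, into 24-hour feeding of induced cultures, and compare supernatants with the empty-vector strain before recording no detectable activity.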